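A reporter for the bacterial gene *hutA* is meant to reveal iron starvation. In *Vibrio cholerae* lacking efflux pumps, however, it rises in rich medium because an envelope stress response, Cpx, also switches it on. Other iron-regulated genes stay flat. In general, a cell's reaction to a disturbance can produce the very signal being measured.

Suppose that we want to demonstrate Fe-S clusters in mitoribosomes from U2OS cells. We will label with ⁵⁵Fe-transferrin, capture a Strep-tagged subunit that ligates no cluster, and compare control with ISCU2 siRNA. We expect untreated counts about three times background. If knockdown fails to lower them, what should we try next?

The cases share a logic, although their mechanisms differ.

| Role | Bacterium | Pull-down |
|---|---|---|
| Disturbance | Efflux loss | ISCU2 loss |
| Reaction | Cpx activation | Extra iron import |
| Added signal | *hutA* expression | Probably iron aggregates |
| False conclusion | Iron starvation | No cluster |

Tripling the background would hide total cluster loss, so stronger knockdown may not help. The bacteriologist can delete the interfering regulator, but here it is better to avoid provoking the reaction.

Core-factor depletion can raise counts even when clusters are real. Since laboratories disagree, check lysate iron and control-resin counts under knockdown. Then deplete the ligating subunits, covering every cluster. Transfect twice, three days apart, label from day three, and harvest on day six. If lysate ⁵⁵Fe per milligram is unchanged, a fall toward background supports specific binding. Blot for bait and partners to assess assembly.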